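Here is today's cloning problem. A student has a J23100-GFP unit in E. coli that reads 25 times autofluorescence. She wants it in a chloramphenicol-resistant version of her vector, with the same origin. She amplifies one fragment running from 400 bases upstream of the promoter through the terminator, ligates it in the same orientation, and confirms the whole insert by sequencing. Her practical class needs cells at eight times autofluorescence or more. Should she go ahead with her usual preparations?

Let us recall when moving a promoter causes trouble. RNA polymerase touches DNA upstream of the -35 box. If you cut a promoter down to its minimum and join it to something new, the assembly scar falls within that contact region. Four different bases can then change expression more than tenfold. In that situation you would keep the old junction, or screen random 36-base spacers against the original expression level.

Now find the join on her map. Her fragment begins 400 bases before the promoter. Everything polymerase touches on that side has traveled with it, including whatever scar was there originally, and sequencing shows that it is intact. The new junction is far out of reach. So the cause of that large shift is absent, and she has no reason to budget for a tenfold loss or to make a spacer library.

Her ordinary expectation is the right one. With the same local DNA, ribosome binding site, gene and origin, she should get broadly similar brightness. A different marker and antibiotic can alter growth somewhat, so let us see how much room she has. Subtract background from both figures. She has 24 units of signal and needs seven, so expression could fall about threefold and still be sufficient.

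What does she do, then? She does what she would for any new plasmid. She streaks the verified clone on chloramphenicol and picks a few colonies. She grows them alongside the old strain and a nonfluorescent control, using the same base medium and temperature and the appropriate selection for each. She samples them at the same growth stage and reads them with identical cytometer settings. She divides each geometric mean by that of the control, confirms that it exceeds eight, and freezes a stock. Meanwhile, she can carry on preparing the class.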